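In cancer cells with scarce, shortened DNMT1, the enzyme that maintains DNA methylation, a silent reporter gene can light up while still methylated. The cells are meant to reveal demethylating drugs, but drugs against histone-modifying enzymes score too, probably because the shortened enzyme also recruits other repressors poorly.

A mutation used to classify HIV antibodies has a similar excess reach. It fills a hole in the envelope's sugar coat, and antibodies that stop working are assigned to the hole. Antibodies against an adjacent site also stop working, and are miscounted. Both tools alter more than their labels admit.

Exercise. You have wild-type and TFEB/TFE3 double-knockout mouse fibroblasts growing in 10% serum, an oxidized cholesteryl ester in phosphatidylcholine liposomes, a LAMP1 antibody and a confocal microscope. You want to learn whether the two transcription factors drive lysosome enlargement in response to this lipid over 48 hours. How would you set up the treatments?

Solution. The knockout is supposed to remove one response, but any activity resting on the same proteins may go with it. Here the counterpart of repressor recruitment, or the adjacent antibody site, is cargo entry. Cells that receive little lipid won't respond, exaggerating the factors' downstream role.

These knockouts can accumulate less dextran even when fed, and no detectable extra cholesterol from liposomes. Reduced pinocytosis is the probable reason, but other labs' results are mixed, so begin by measuring uptake.

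Treat both lines over a grid of doses and times with matched vehicle, including early samples and higher knockout doses. After washing, calculate load as treated minus vehicle cholesterol, each per milligram of protein. Verify that labelled cargo reaches lysosomes. Match loads at several levels, changing concentration before duration and checking vehicle toxicity. Keep one equal-dose comparison.

Finally, remeasure load alongside lysosome area and fit response = genotype + load + genotype × load where loads overlap. A common curve suggests a delivery effect, and distinct curves support a downstream role.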